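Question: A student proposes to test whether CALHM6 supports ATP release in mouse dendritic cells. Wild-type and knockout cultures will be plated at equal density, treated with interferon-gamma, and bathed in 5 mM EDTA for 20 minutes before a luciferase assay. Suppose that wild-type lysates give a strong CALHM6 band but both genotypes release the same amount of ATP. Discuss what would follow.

Model answer: The evidence establishes that the protein exists, whereas the function requires it to occupy a particular membrane. Wherever transport is a separate step, a failure to travel can be misread as a lack of activity. The actin regulator DAAM1 illustrates this. It barely responds to a drug system designed to draw it to the membrane, probably because filaments tether it, yet promotes actin assembly there once freed.

The band may likewise represent CALHM6 with no access to the outside. Denying it a role could be a false negative.

In macrophages, brief calcium removal fails to reveal CALHM6-dependent release, although it works for CALHM1, probably because CALHM6 must first be recruited to the surface. This is grounds for suspicion in dendritic cells. To check, the student should incubate resting cells for three hours in normal calcium-containing medium with 50 µg/ml poly(I:C) and 100 ng/ml LPS, including 1 mM ARL 67156 throughout to slow ATP loss. If CALHM6 contributes under these conditions, wild-type ATP should rise further above inhibitor-only controls than knockout ATP does, without greater LDH leakage.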